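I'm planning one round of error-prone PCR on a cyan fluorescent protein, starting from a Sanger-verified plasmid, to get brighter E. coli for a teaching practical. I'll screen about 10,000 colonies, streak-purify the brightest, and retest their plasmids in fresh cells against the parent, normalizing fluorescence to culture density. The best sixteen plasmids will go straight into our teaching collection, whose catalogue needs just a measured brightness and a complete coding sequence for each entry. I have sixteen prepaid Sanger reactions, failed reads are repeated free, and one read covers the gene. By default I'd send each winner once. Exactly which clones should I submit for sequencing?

We have sixteen entries, each needing a complete coding sequence, and sixteen reads. Sending each winner once works if one read is enough, if no control needs a slot, and if the DNA we read is the DNA whose brightness we measured.

One read covers the gene and failures are repeated free, so we need no reserve for second directions or poor traces. We might spend a reaction on the parent in case a substitution shared by the winners was there from the start, but the parent is already Sanger-verified. That would leave an entry without a sequence to tell us something we know.

The link between sequence and brightness deserves the hardest look. A library transformant could take up two plasmids and keep both through streaking, so that one supplies the fluorescence while the other dominates the read. But we also isolate the plasmids and retest them in fresh cells, which imposes another bottleneck, usually of one molecule. A mixture is unlikely to survive both steps, and a substantial one would show as double peaks in the trace.

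A host mutation causing brightness is left behind on retransformation, and normalizing to density deals with simply having more cells. A plasmid could still be brighter through expression, folding or a backbone change affecting copy number, with no improvement in the fluorophore. That would matter if we were attributing brightness to particular substitutions, but the catalogue records only the measured brightness and coding sequence, and both would remain correct. Likewise, some winners may prove identical, but we cannot tell which beforehand, and the catalogue does not require them to be unique.

There is little risk of a misleading entry, and diverting any read would guarantee an incomplete one. We should submit the sixteen best retested clones, once each.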